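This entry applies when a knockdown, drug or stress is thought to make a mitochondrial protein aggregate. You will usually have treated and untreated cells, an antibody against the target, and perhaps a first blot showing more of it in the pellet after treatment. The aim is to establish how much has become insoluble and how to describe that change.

1. Extract cells at 2 mg/mL protein in buffered saline with protease inhibitors and 1.5% dodecyl maltoside for 30 minutes on ice. Matching concentrations keeps extraction comparable.
2. Reserve input, then sonicate half of each lysate before spinning, initially with eight 5-second pulses on ice. This comparison can reverse your conclusion, because detergent alone may leave membrane proteins in readily dispersed material.
3. Centrifuge both halves together at 20,000 × g for 15 minutes at 4°C, so that only sonication differs. Keep the supernatants.
4. Wash pellets twice with PBS and mix vigorously for an hour in buffered 8 M urea with 1% SDS. Use the original lysate volume so that lanes are comparable.
5. Blot equal volumes and calculate pellet/(pellet + supernatant). Check the sum against input to detect losses.
6. Confirm that a known aggregate stays pelleted while SOD2 and VDAC are extracted, since sonicators vary.
7. Infer aggregation only from excess pellet signal that survives sonication. Call released material detergent-insoluble but sonication-sensitive, because its folding remains unknown.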